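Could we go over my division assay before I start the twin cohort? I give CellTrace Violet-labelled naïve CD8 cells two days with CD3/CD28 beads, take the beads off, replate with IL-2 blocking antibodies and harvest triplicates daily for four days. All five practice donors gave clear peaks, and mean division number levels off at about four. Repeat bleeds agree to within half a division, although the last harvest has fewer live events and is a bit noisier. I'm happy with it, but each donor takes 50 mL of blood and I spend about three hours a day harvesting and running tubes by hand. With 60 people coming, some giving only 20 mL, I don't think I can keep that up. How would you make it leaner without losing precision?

Your assay sounds solid, so I'd keep the biology and cut the handling. Replate 5,000 to 10,000 cells in 200 µL in 96-well round-bottom plates, one plate per harvest, with PBS in the outer wells. Add counting beads and propidium iodide directly, then acquire unwashed on a plate sampler with mixing. About 200,000 naïve CD8 cells should cover everything, which 20 mL usually provides, although older donors can run short.

Next, reanalyse your five practice donors using duplicates and dropping the last harvest. If the estimates barely move and two harvests still sit on the plateau, you can go from twelve samples to six. Aim for at least 2,000 live events per well, and divide each peak's count by two to the power of its division number before averaging.

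If late wells fall short, try replating with 31.6 U/mL IL-2 alongside 5 µg/mL anti-IL-2 (MQ1-17H12) and 1 µg/mL basiliximab. With CD25 blocked, this can improve survival without extending division, but confirm that against antibodies-only wells before starting the twins.

Freezing PBMCs would let you run six to eight people together, with a reference donor in every batch. First compare the frozen, miniaturised version with your current method in three donors, since thawing and density can both shift division. Without a sampler, you could use a fixable viability dye, fix each harvest and acquire everything in one sitting.

Run co-twins together if you're comparing discordant pairs. For heritability, randomise individuals across batches, because sharing a run can inflate twin similarity.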